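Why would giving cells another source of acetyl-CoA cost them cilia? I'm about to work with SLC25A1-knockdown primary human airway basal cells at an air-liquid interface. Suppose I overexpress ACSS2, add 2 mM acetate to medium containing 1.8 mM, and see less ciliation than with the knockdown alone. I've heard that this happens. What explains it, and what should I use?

It does happen: that treatment worsens the ciliation defect, even though ACSS2 boosts total acetyl-CoA in basal cells. The cause is unresolved. Acetyl-CoA from ACSS2 might not be interchangeable with that from ACLY, or the overexpression might do its own damage. Either way, more acetyl-CoA doesn't demonstrate rescue.

Supply citrate instead. Express the importer SLC13A5, which these cells nearly lack, add citrate to the medium and verify that its intracellular level climbs. You'll get part of the ciliation back. Use that combination, and assess it by ciliated area and FOXJ1 mRNA around week three.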